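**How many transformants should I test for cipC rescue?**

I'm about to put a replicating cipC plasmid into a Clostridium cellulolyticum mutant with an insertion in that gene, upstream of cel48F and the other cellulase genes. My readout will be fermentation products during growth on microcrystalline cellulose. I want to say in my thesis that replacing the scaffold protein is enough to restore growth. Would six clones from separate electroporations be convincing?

**Best answer**

Most people would add clones and an empty-vector control, but neither settles this. One cipC plasmid is known to restore Cel48F as well in one polar insertion mutant, and at the bench this can affect every independent clone. Recombination is a possible cause, though nobody has tested it.

Blot for Cel48F in the complemented cultures you assay, with equal loads of wild type, mutant and vector control, supernatants included. If it reappears, drop "enough" and seek separate evidence for CipC's role, such as an equally polar allele that retains its function.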